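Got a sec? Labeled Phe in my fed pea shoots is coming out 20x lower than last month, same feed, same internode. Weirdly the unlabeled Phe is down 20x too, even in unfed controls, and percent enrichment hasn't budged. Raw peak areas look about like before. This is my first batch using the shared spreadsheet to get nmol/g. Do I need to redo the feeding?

No, don't redo the feeding. This is almost certainly the spreadsheet. Your raw areas and enrichment are unchanged, and even the unfed controls dropped, so something is scaling every result by the same factor after measurement.

The quickest test is to put one of last month's samples through the shared sheet. If it comes out 20 times lower than you originally reported, the two calculations differ. Work that sample by hand and find the cell where they part company, checking these in order.

1. Look for a missing dilution or aliquot factor. A 1 in 20 dilution, or taking 50 µL of a 1 mL extract, gives exactly this error if it isn't accounted for.
2. Check for someone else's defaults in the extract volume and tissue mass cells. Dividing by 1 g when you extracted 0.05 g also gives exactly 20. A switch from dry to fresh weight could contribute, though that is usually nearer tenfold.
3. Check the internal standard amount and calibration slope, including their units. The sheet may assume a different spike, or confuse stock and final concentrations.

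For the hand calculation, multiply the vial concentration in µM by the dilution factor and the total extract volume in mL, then divide by tissue mass in grams. That gives nmol/g directly, because 1 µM is 1 nmol/mL.

If the old sample comes out correctly, look at the entries specific to this batch, then compare the internal standard and calibrant peak areas between runs. A standard made 20 times too strong would lower every result while leaving your Phe areas alone. In that case, check it against a fresh standard and recalculate or reinject.

Let the hand calculation decide which month is right, since the error could be in your old method. Make the fix in a copy, and tell the sheet's owner if a shared formula is wrong. Your enrichment values are usable as they stand.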